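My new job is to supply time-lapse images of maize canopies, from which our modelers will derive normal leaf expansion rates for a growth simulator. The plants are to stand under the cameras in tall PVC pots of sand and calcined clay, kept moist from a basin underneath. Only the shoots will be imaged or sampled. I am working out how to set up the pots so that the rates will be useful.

Ordinarily I would fill the pipes directly, but that risks teaching the simulator that stunted growth is normal. Wick-watered soybean in sand and calcined clay stays small and shallow-rooted in bare PVC, while polyethylene sleeves let it mature healthily. Maize may be less sensitive, but I'd need lined and bare plants thriving equally to maturity here before counting on that. I'll also try our clay through to maturity, starting with Safe-T-Sorb, since Turface leaves those soybeans spotted and often dead. Every pot gets an open-bottomed sleeve before I fill it.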